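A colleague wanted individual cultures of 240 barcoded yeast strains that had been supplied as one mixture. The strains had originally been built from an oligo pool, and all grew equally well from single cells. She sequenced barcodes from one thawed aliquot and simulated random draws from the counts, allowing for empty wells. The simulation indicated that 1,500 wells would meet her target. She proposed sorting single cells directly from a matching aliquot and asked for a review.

Her estimate is sound. Such forecasts become too optimistic when the counts describe DNA that still has to pass through ligation, transformation and plating, which can deplete some designs beyond the reach of extra picking. Here the strains were already built when she sequenced them, so any distortion from cloning is already in her counts. She will sort that same population, and the strains grow equally well afterward. She should go ahead with the 1,500 wells and identify each culture by its barcode as usual.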